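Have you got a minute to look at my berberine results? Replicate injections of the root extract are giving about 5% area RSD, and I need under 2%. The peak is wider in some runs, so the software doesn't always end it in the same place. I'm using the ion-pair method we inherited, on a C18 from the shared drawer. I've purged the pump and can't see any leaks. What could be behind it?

My best bet is that the shared column or incomplete ion-pair equilibration is varying the peak shape, and integration is turning that into area scatter. First, reintegrate your existing runs with a consistent baseline that includes the whole tail. If the RSD falls below 2%, the injector is probably fine.

Then inject a berberine standard six times and compare it with the extract.

1. If both vary in width, suspect the column or equilibration. Drifting retention points to equilibration, so use fresh premixed eluent, set the oven to about 30 °C and allow at least 50 column volumes. If retention is steady, fit a new, well-endcapped C18 and reserve it for this method.
2. If only the extract varies, suspect its solvent or matrix. Dilute it fivefold in mobile phase and filter. Run one injection three times longer to catch late eluters, and look for a related alkaloid such as palmatine merging with the peak.
3. If areas still scatter once the shape is steady, check the injector. Purge its syringe, slow the draw and avoid overfilling vials.

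If the method remains troublesome, try a modern C18 with about 25 to 30% acetonitrile in 25 mM phosphate at pH 3, detecting at 345 nm. You would need to confirm resolution from palmatine and revalidate.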